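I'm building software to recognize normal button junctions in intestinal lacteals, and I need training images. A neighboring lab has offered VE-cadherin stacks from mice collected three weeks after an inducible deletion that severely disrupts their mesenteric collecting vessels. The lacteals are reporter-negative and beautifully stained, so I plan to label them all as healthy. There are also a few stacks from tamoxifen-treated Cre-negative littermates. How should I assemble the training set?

Build the healthy class from the control littermates only, imaging more if necessary. Those reporter-negative lacteals drain into damaged collectors, and collector disruption can disorganize buttons in genetically intact capillaries within two weeks. Your software could learn that damage is normal.

Keep the mutant images separate, and compare button length, spacing and orientation with controls, blind and per mouse. The evidence comes mainly from juvenile ear images, although lacteal damage has also been attributed to collector failure, so let that comparison tell you whether these lacteals are affected.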